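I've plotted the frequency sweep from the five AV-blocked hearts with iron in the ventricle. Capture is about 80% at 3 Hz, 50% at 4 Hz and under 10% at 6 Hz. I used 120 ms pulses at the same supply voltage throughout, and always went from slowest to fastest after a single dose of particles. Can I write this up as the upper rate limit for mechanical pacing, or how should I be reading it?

Not yet. You've shown that capture falls under this protocol, but frequency changed together with three other things, any of which could produce that curve.

My first suspect is the shrinking off-time: 120 ms pulses leave gaps of 213, 130 and just 47 ms. Loose particles need the field fully off for most of each cycle, probably so they can loosen from the wall and strike it again, and the coil current takes part of each gap to decay. Next is particle loss. With one dose and an ascending sweep, 6 Hz was always tested with the least iron left, and on the most tired heart. Third is coil heating. At fixed voltage, a 40 °C rise cuts current by about 14%, and force by up to a quarter.

The quickest check is to shorten the pulses to 40 ms at 6 Hz without adding iron. If capture returns, the waveform was at fault. Otherwise, go straight back to 3 Hz. If capture is back at 80%, the drop depends on rate or off-time. If it recovers only after a pause, suspect heating or tissue recovery, which the coil current will distinguish. If it needs fresh iron, it was washout. Your existing traces may help too, since steady 2:1 capture suggests refractoriness, whereas gradual fading suggests washout, heating or adaptation.

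For the repeat, randomise the frequencies, add 5 Hz, and bracket each with a 3 Hz reference. Use 30 to 40 ms square pulses at regulated, measured current that reaches zero between them, with equal pulse counts and rests. The minimum off-time is uncertain, so also vary it at one fixed rate. Increase the force if capture at 3 Hz stays around 80%, since you may be near threshold. Pace electrically at the same rates too, to show that the hearts can follow. A drop that survives all this could be a real limit, as mechanical capture is known to fade with repeated stimulation, and sooner at higher rates.

If you must write it up now, show each heart separately and say that "capture declined with frequency during ascending sweeps with 120 ms pulses at constant voltage", noting the shrinking off-time and other confounds.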